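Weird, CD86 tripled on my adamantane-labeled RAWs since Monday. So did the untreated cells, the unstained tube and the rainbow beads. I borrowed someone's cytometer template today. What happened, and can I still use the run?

The borrowed template almost certainly loaded different detector voltages or gains. Beads can't upregulate CD86, so the same threefold rise in beads, unstained cells and samples points to the measurement. The run is probably usable, especially for comparing labeled and untreated cells acquired today.

1. Compare the CD86 detector's voltage or gain in Monday's and today's FCS files, usually stored under $PnV or $PnG. If they match, check that you're reading the same channel and parameter (area versus height). If those match too, ask the core about servicing, filter changes and that day's QC.

2. Check that the brightest cells aren't piled against the top of the axis or beyond the detector's linear range. Clipped values can't be recovered, although the median survives if only a small tail is affected.

3. If this is a multicolor panel, check whether you also inherited the template's compensation. Recalculate it using single stains acquired at today's settings, which you can still run afterward if the instrument is stable.

4. Reset your gates using today's controls, then compare labeled with untreated cells using medians, subtracting the matching unstained background from each.

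5. To compare across days, express that corrected signal relative to each day's untreated cells. Alternatively, multiply today's values by Monday's bead median divided by today's, using the same on-scale peak and bead lot. Check that several peaks give about the same factor, since that shows a single correction is reasonable.

If everything really rose by the same factor, the corrected result should be that CD86 hasn't changed since Monday. Don't pool the raw intensities, and record the normalization with your data. I'd only repeat the experiment if much of the signal is off scale or you can't reconstruct the compensation.

For next time, save your own template with Monday's settings, and adjust the gains at each session to put one rainbow peak at a fixed target value.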